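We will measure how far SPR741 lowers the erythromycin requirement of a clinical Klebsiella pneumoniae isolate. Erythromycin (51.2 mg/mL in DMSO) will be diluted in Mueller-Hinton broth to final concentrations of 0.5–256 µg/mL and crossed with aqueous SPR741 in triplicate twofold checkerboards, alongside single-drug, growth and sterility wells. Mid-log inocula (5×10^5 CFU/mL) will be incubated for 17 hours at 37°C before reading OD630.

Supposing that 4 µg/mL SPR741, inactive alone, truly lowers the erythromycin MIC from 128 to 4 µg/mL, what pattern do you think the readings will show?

I'll follow the erythromycin from the stock. Reaching 256 µg/mL is a 200-fold dilution, leaving 0.5% DMSO in the top wells and, with serial dilution in broth, under 0.01% at 4 µg/mL. Klebsiella generally needs several percent before growth suffers, so solvent shouldn't move either endpoint. Could the drug precipitate and read as growth? Its water solubility is roughly 1 to 2 mg/mL, comfortably above the final concentrations, so I expect it to stay dissolved.

Next it spends 17 hours in warm broth. Erythromycin degrades quickly in acid, but Mueller-Hinton is near pH 7.3. About half would have to disappear early to shift the MIC by one dilution, which is unlikely. Some cationic SPR741 could stick to plastic, but modest loss would move the boundary by perhaps a well, against a five-dilution effect. The remainder loosens the outer membrane, erythromycin reaches the ribosomes, and the inhibited inoculum stays too sparse to register at OD630, even if it survives.

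I therefore expect the readings to show the true 32-fold shift. Erythromycin alone should give turbid wells through 64 µg/mL and near-blank readings at 128 and 256. With 4 µg/mL SPR741, wells should grow at 0.5 to 2 µg/mL, perhaps more weakly at 2, and be clear from 4 upward, give or take one dilution. SPR741 alone at that concentration should resemble the growth control, and sterility wells should stay blank. Across the plate, the boundary should form a staircase, with less erythromycin needed as SPR741 rises.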